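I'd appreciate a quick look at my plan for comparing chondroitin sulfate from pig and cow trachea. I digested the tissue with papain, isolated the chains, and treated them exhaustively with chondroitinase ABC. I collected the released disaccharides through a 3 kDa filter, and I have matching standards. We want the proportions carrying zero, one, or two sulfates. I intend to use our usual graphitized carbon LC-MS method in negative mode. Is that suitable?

Yes, keep your negative-mode method. The choice deserves a second thought when trimmed chains are still attached to peptides and you need both the peptide identity and its sulfate total. Negative mode sequences those peptides poorly, and a gentle positive run can supply both answers because sulfate loss appears limited until collisional fragmentation.

Your filtrate contains free disaccharides, so there is no peptide to sequence and no reason to favor protonation. These small, acidic sugars ionize readily as anions.

Run the standards first to establish retention times and responses for the unsulfated, monosulfated, and disulfated species. Keep the source gentle, and inject a disulfated standard alone to see whether any lighter signal appears at its retention time. Then run the tracheal samples with an enzyme blank under the same conditions. Assign peaks by mass and retention time, including doubly charged ions where they occur. Quantify each species against its own calibration curve, because responses differ, and divide each molar amount by the total to obtain your proportions.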